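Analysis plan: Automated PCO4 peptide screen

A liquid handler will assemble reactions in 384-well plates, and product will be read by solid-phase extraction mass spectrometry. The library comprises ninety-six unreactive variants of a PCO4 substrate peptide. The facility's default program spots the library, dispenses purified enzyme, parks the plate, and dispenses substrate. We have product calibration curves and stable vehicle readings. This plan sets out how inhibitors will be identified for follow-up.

A hit list taken straight from the default program could omit real inhibitors and label them activators. Parking PCO4 with a substrate mimic can increase its rate several-fold. Vehicle wells receive no such stimulus, so normalising to them leaves the distortion intact.

**Primary condition.** Candidates will be blended into double-strength substrate mix containing TCEP, so that the enzyme encounters both peptides at once. Only this condition will determine primary hits.

**Secondary condition.** Candidates will instead enter the double-strength enzyme mix, which contains Fe(II) and ascorbate in both conditions. Each condition will carry its own vehicle and unrelated-peptide wells.

**Reactions.** The mixes will stand separately for six minutes at 25 °C before equal volumes are combined. Wells will then contain 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP at pH 8. Samples will be quenched in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes.

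**Hit calling.** We will choose linear windows individually, because accelerated wells exhaust substrate early. Within each condition, R = candidate rate / vehicle rate. A hit requires a primary R below one by more than control scatter, followed by dose-response confirmation with simultaneous addition. Values near one will not be reported as an absence of binding, because some enhancement may remain.

**Order effects.** An R that rises in the secondary condition will be flagged as possible priming, and one that falls as possible slow inhibition. Enhancement will be judged against the unrelated peptides. Absolute rates will also be compared with freshly diluted enzyme to distinguish activation from protection during parking.

**Scope.** Support for this behaviour is limited to purified PCO4 and mimics of one substrate, and the proposed conformational mechanism is unproven. Before screening a related enzyme, we will try both orders on a few candidates and accept preincubation if they agree.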